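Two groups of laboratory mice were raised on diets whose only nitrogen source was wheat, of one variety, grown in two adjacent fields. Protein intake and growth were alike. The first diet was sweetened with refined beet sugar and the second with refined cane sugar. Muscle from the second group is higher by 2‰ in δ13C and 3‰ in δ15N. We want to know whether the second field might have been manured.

Tissue δ15N equals the nitrogen-weighted dietary mean plus trophic enrichment. Subtracting comparable groups cancels that enrichment, leaving D × Δq plus other source differences, where D is the natural C4 minus C3 offset and q is the C4 share of dietary nitrogen.

That product must be removed when wild C4 intake differs. In semi-arid northern China, D is about 2.3‰, roughly 1–5‰ across species, though mixed evidence calls for checking local plants.

Refined cane sugar supplies C4 carbon but essentially no nitrogen, so Δq = 0. The ordinary comparison holds, and the full 3‰ is consistent with manured wheat.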